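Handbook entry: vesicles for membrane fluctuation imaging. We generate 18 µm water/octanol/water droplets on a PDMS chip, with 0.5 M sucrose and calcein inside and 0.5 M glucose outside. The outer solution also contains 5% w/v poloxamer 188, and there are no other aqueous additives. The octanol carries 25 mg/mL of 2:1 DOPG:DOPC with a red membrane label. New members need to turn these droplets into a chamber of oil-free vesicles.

These solutions pair 5% poloxamer with no glycerol, which can burst vesicles as the octanol pulls away. Some labs lose nearly everything while others routinely get intact vesicles, for unknown reasons, so test ours.

1. Image a small batch in both fluorescence channels and count labeled rings holding calcein. Detached oil proves nothing, because bursting releases it too.
2. If you see free oil, bright background and few vesicles, try 0.1% w/v poloxamer outside and 0.02% inside. This is the main correction, since excess surfactant may create tension gradients that tear the membrane.
3. If oil caps persist, use a channel 15 µm high, a mean speed near 1 mm/s and about 30 seconds of residence. Slow, confined travel helps the oil separate.
4. If caps still remain, raise the lipid concentration or DOPG fraction, then centrifuge at 2,000 × g for one minute if needed. Hard spins fragment vesicles.

These settings come from one setup with salt-free solutions, so repeat the count after each change.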